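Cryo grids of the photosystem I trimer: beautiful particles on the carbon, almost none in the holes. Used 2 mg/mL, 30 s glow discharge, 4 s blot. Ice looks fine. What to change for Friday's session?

Your best bet for Friday is a continuous support, using holey grids with an extra 2 to 3 nm carbon film. The trimers evidently prefer carbon, which depletes the solution over the holes, and at about 1 MDa they will show up well against the film. Glow discharge gently for about 10 seconds, apply 3 µL, wait 30 seconds and blot as before. Try 0.1, 0.3 and 1 mg/mL, because the film concentrates particles. Graphene oxide gives less background but is less reproducible.

Supports can cause preferred orientation, so also freeze some open-hole grids. Try 5 to 8 mg/mL protein, as detergent-solubilised complexes often need that much. If sample is short, apply 3 µL, wait 20 to 30 seconds, wick it off and apply again before blotting, so the first drop saturates the carbon. All-gold grids are also worth including. Use a 100 kDa concentrator and keep detergent low, around 0.01 to 0.02% if it is DDM.

The other possibility is ice that looks good but is too thin for the trimer. Check your existing grids for particles crowding the hole edges or appearing only in thicker squares. If you see that, shorten the blot to 2 to 3 seconds.

Freeze duplicates beforehand and screen the continuous carbon first. Run a quick 2D classification early, and tilt by about 30° if top views dominate.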